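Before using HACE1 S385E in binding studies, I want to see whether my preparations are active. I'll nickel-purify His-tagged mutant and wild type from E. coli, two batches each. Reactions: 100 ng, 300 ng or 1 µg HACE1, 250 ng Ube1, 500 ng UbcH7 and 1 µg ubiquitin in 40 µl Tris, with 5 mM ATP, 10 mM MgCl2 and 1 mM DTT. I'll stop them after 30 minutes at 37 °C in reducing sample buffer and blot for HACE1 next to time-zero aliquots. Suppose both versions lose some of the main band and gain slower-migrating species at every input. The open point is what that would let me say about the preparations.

The main alternative to consider is that Ube1 and UbcH7 might put ubiquitin onto HACE1 without HACE1 doing anything. Some E2 enzymes can modify lysines directly, but UbcH7 is very poor at this and instead passes ubiquitin to a cysteine, such as the one in the HECT active site. E. coli also supplies no conventional ubiquitin ligase to complete the transfer. Background would have to consume a visible fraction of your HACE1 in 30 minutes, which is implausible with this E2. A C876S control would formalise the point, but your interpretation does not depend on it.

The slower species could also, in principle, be thioester intermediates or disulfide-linked aggregates. Reducing sample buffer should break both, and your time-zero lanes reveal anything already in the preparation. Stable new bands are therefore best explained by autoubiquitination.

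The remaining limit is quantitative. You have roughly 25 to 250 nM HACE1 and 3 µM ubiquitin, enough for clear modification at every input, but a single endpoint could be near a plateau. That could hide a severalfold rate difference, though it would not create activity in a dead preparation.

You could say that both batches of wild type and S385E contain catalytically competent HACE1 that accepts ubiquitin from UbcH7 and autoubiquitinates, so the mutation does not abolish activity. That is a reasonable check before proceeding to binding studies. It does not establish equal specific activity, that every molecule is folded, or normal activity towards a substrate such as Rac1.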